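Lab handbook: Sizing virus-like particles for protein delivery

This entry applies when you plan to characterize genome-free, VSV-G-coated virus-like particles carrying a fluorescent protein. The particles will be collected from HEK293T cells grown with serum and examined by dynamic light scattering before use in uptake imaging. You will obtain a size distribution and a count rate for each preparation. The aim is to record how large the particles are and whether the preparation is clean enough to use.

Size the preparation unfiltered, and compare it with a serum-treated aliquot before calling any large peak debris. Serum-grown VSV-G lentiviral vector is known to cluster at 400-500 nm when serum protein is scarce relative to virus, and the comparison below will show whether these related particles do too.

1. Set aside material before any 0.2 µm filtration. In PBS-diluted lentiviral harvest, that filter removes the large peak and about half the p24 capsid protein, so a tidy reading can conceal lost product.

2. Dilute one aliquot tenfold in prefiltered, calcium-free PBS. This is your reference, since plain buffer does not disperse lentiviral clusters.

3. Dilute another tenfold in the same PBS, bringing fetal bovine serum to 10% v/v. For harvest already containing 10% serum, combine 100 µL harvest, 90 µL serum and 810 µL PBS. Use the full dilution, because a twofold dilution with serum only reduces the lentiviral peak.

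4. Prepare matching blanks from particle-free medium. Serum scatters light, so small particles in the reading are not necessarily your product.

5. Keep the pH below 7.4 and measure promptly. Serum-containing medium that turns alkaline develops calcium-dependent aggregates, even without virus.

6. Read both aliquots and blanks, filter them at 0.2 µm, and read again. Hold attenuation and measurement position fixed so that count rates are comparable, and subtract the corresponding blank each time.

7. Act on the comparison. If there is no large peak without added serum, proceed as usual. If a peak persists despite serum, dilute further at 10% serum, then try pull-down with anti-VSV-G antibody and protein A/G beads, with a beads-only control, before assigning it. If serum removes the peak and the signal above the blank survives filtration, record it as clustered product, keep the preparation, and use the unfiltered size when interpreting your images.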